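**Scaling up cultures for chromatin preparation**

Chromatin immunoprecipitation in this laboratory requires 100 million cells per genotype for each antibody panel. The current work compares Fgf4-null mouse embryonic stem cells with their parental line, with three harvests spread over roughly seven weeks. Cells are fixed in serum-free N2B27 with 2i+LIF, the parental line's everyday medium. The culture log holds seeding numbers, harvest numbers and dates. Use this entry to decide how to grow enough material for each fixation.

Early counts from Fgf4-null cells may not predict later yields, because their proliferation can drop severely during long-term culture in serum-free 2i+LIF. This can happen even though the medium inhibits MEK downstream of FGF4, and the mechanism is unresolved. Simply scaling up the parental routine therefore risks a large shortfall.

1. **Expand the mutant with 10% fetal bovine serum from the start.** Use fibronectin-coated vessels and retain 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF. This is the main protection for yield. Routine parental stocks need no serum.

2. **Count at each passage.** Divide cells collected by cells plated to obtain F. For a passage lasting t hours, doubling time is t × ln(2)/ln(F). Keep splits at 1:F or denser, as mutants may trail the parent even in serum.

3. **Work backward from the harvest.** Plate at least 100 million/F^k cells when k passages remain, using a recent F. Errors compound, so assuming twice the true F gives only an eighth of the expected material after three passages.

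4. **Change to serum-free 2i+LIF at least one day before fixation.** Serum supplies signals that may conceal differences in the cells' own signaling. For a close chromatin comparison, consider taking parental cells through the same serum schedule.

5. **Graph cumulative doublings for all seven weeks.** Each passage adds log2(F). The guidance reflects one laboratory's experience in one genetic background, so the extent and timing of slowing are uncertain. If the slope falls, grow sister cultures with and without serum, preferably from independent clones, before declaring a clone faulty.

6. **Allow extra time if serum is prohibited.** Expect far fewer cells, split gently and lengthen the intervals. Freeze stocks early, minimize the serum-free period and maintain a separate reserve in serum. Test recombinant FGF4 before relying on it, since it has not been shown to restore growth with MEK inhibited.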